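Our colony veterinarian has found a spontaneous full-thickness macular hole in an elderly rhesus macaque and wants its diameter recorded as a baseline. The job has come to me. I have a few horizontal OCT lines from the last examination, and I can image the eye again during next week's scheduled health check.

I need the hole's waist in whichever direction the hole is widest. An oval opening can point any way, so my horizontal lines may cut across its short dimension and read low. More parallel lines would not cure that. Next week I will center about 24 radial sections on the hole, pick the widest meridian in the 1:1 µm view, and measure its narrowest gap parallel to the pigment epithelium. The human shortfall of roughly 50 µm may not hold in macaques, so I will compare both patterns directly.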